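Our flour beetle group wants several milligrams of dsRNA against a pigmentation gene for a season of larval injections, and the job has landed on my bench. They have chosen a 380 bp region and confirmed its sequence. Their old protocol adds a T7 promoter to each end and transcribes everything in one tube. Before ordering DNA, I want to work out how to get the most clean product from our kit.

The template is where I can gain most. In the old protocol, polymerases travel toward each other and probably interfere. Sending them apart, over separate copies, should give me roughly three to seven times as much.

My map therefore reads: three leftward terminators, target, leftward T7 promoter, 225 bp spacer, rightward T7 promoter, target, three rightward terminators. The targets must be direct repeats so that one gives antisense and the other sense. I may need to order the halves separately, and I must confirm that both survive cloning.

Could I skip the terminators and cut at the target ends? That would keep most of the gain but give more apparent multimers. I will keep them, linearize in the backbone, and trim their tails with RNase T1 alongside the DNase before purification.

My pilot will use 250 fmol in 20 µL at 37°C for two hours. Purified micrograms equal A260 × 46.5 × dilution factor × millilitres, and I will scale from the share that runs full length. Longer incubations might narrow the advantage, which a time course would reveal.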